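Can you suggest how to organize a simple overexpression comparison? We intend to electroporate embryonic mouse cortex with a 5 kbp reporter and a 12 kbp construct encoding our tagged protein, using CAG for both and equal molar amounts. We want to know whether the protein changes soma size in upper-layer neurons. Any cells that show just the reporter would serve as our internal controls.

That comparison would credit your protein with any differences between neurons born at different times. In mouse cortex, the larger plasmid labels later-born, superficial cells, while the smaller also labels deeper ones, even with identical promoters and molarity. Your controls would average roughly 30–40 μm deeper before the protein did anything.

Equalizing plasmid length largely prevents this, and unequal lengths are worth keeping only for staggered labeling. Pad the reporter to 12 kbp. Because reporter-only cells will then be scarcer, get your controls from littermates given that reporter plus a 12 kbp tag-only plasmid.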